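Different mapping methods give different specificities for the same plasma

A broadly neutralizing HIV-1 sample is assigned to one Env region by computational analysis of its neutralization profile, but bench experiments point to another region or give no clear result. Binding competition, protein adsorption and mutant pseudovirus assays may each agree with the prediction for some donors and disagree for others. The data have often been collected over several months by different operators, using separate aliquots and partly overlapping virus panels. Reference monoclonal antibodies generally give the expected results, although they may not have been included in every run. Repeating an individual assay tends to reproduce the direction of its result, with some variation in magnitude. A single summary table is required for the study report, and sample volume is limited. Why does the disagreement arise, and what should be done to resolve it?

The likeliest cause is that the methods measure different things in a polyclonal mixture. Fingerprinting favors dominant, known specificities, competition also detects non-neutralizing antibodies and steric blocking, gp120 adsorption misses trimer-specific antibodies and some N332 glycan responses, and mutant effects depend on the virus backbone. Reproducible directions argue against operator error.

First, rerun the fingerprints using only shared viruses, and check whether conflicts track aliquots or runs lacking controls. Then retest only discordant donors in one batch, using one aliquot, reference antibodies, and knockouts of both candidate sites in two or three sensitive backbones. Accept a threefold ID50 drop in at least two. Different sites mattering in different viruses suggests multiple specificities. If nothing shifts, try double mutants or trimer adsorption. How often N332 responses resist adsorption is uncertain, so check weakly depleted donors with single and double glycan knockouts.

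Report each method's result alongside a final call of confirmed, probable, mixed or unresolved, giving neutralization evidence the most weight. Consistent knockout effects outweigh failed adsorption.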